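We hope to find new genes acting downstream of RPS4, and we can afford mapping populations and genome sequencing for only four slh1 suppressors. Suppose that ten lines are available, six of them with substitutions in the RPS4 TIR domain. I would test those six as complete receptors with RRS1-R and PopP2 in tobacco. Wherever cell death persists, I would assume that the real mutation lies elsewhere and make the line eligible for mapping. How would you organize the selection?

I would add a step, or you may spend a mapping population rediscovering RPS4. Full-length tests can pass about a third of the TIR substitutions recovered from suppressors. A38V and L101F, for instance, support death with RRS1 even though they abolish it in the isolated TIR domain.

Clone your six changes into RPS4(1–250)-GFP and infiltrate them with no partner or effector, using the wild-type fragment for comparison. In parallel, test the complete receptors with RRS1-R plus PopP2, and with RRS1-SLH1. Take immunoblot samples at 48 hours and read the leaves at 72.

Hold back any line that fails in either format. Failure confined to a normally accumulating fragment shows that the domain has lost autoactivity, but leaves the cause of suppression open. Settle that by crossing the line to rrs1-1 and to rrs1-1 rps4-21, then growing the F1 at 21°C. Stunted, high-PR1 plants from the first cross and suppressed plants from the second identify RPS4 as responsible.

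Meanwhile, start your mapping with the four lines that have no TIR change.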